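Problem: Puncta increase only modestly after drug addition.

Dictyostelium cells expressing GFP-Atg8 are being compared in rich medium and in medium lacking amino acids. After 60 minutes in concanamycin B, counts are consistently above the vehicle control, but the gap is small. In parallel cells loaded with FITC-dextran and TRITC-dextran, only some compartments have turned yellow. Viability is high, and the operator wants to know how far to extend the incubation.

Likely cause: Inhibition is incomplete, which may be acceptable. Waiting until every compartment turns yellow gives the drug time to produce puncta unrelated to autophagy. Neither viability nor dextran color reveals this.

Remedy: Let a strain that cannot make autophagosomes decide how far you extend.

1. Treat wild type and a matched atg1 knockout, both expressing GFP-Atg8, with drug or vehicle in each medium.
2. Image at 30, 60, 90 and 120 minutes. Aim for about 200 cells per group and time across three independent experiments.
3. Subtract mean vehicle counts from mean drug counts for each strain, medium and time.
4. Take the first reproducible wild-type gain with impaired lysosomes as the shortest usable exposure.
5. Take the onset of a drug response in the knockout as the longest. Stop earlier for saturation or damage.
6. Select one intermediate time for both media. Test it directly, requiring the confidence interval for the knockout's change to exclude effects that would alter your interpretation.

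Accept a modest signal and report flux as relative. If the knockout responds as early as wild type, try another concentration or inhibitor.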